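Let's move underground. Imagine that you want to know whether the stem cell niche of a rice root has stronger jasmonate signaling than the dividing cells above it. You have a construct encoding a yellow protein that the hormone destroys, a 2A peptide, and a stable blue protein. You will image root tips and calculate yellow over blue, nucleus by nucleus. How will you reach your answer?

You'll be tempted to point at the lowest ratio and say that signaling is strongest there. But would the ratio be even if nothing were being degraded by the hormone? In the Arabidopsis inflorescence meristem, one reporter with no degron reads low in the middle. We don't know why, whether sensors share that dip, or whether roots have anything similar. So you check in rice.

Build your construct again without the degron, keeping the promoter, colors and linker, with both proteins sent to the nucleus. Make sure the generation you image expresses it. Image and process both lines the same way, stay in one cell layer, and line up the roots on the niche. Divide each image's ratios by their mean. That gives you a common scale, and any dip will still be there to see. Then add hormone, which should lower only the sensor's ratio.

Now put the maps next to each other. If the control is even, believe the sensor. If it drops at the niche, get independent evidence before you call signaling there high.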